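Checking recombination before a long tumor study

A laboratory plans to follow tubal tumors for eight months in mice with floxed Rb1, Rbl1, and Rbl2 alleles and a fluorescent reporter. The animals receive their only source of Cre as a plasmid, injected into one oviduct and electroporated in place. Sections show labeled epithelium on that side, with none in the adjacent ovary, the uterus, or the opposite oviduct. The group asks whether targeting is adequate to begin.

These controls support going ahead. RB family experiments need an untreated thymus check when they use inherited Pax8rtTA;TetOCre, which is active in thymic epithelium without induction and can thereby cause lethal enlargement. Here, Cre arrives by local electroporation, so the thymus has no Cre transgene to misfire. The plausible stray targets lie beside the injection site and have been examined. Count the labeled fraction of oviduct epithelium, confirm deletion of the floxed alleles by PCR, and start the cohort with routine welfare monitoring.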